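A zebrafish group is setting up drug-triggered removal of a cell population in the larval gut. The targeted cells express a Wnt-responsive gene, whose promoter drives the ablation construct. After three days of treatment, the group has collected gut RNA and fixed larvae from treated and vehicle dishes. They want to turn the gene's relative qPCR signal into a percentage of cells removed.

Start with what enters the tube. If N cells each contain an average of m transcripts, the signal is proportional to N × m. With comparable normalization, the treated-to-control ratio is:

R = (N treated ÷ N control) × (m treated ÷ m control).

Thus 1 − R measures killing only if expression per cell stays constant and no new cells switch the gene on. Several days of injury signaling can break both assumptions.

In the Lgr5-DTR mouse stomach corpus, for example, Lgr5 can be undiminished a day after three daily toxin doses despite near-total chief cell loss. Gland and isthmus survivors apparently make up the whole difference, which also confounds in situ hybridization. Ablation there is confirmed by counting cells stained for gastric intrinsic factor.

That evidence is thin, labs disagree, and fish may differ, so test your gene first. Stain an independent identity marker, count cells in matched regions, and calculate depletion = 1 − (treated count ÷ vehicle mean). Verify cell absence histologically. Adopt qPCR only if it follows those counts across several harvest times.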